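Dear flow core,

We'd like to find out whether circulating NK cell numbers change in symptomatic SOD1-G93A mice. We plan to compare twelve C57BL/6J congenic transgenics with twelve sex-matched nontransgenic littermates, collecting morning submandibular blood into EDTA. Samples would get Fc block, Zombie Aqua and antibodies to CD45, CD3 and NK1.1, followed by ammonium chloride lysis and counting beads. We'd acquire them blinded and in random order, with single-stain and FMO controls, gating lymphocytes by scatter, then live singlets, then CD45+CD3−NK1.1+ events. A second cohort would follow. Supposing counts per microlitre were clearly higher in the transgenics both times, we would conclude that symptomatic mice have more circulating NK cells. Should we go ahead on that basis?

Thanks for including the strain background, because NK1.1 detection depends on it. On a mixed background, inherited differences in the NK receptor locus could complicate staining, but C57BL/6J congenics and their littermates should share the recognised allele. Your CD3 gate excludes NKT cells, while Fc block and the scatter gate limit false positives from myeloid cells. Fc block binds CD16 on NK cells too, but should neither mask NK1.1 nor remove cells during staining.

Among the other reagents, EDTA chelates calcium, which these antibodies do not need, and it helpfully suppresses clumping and complement attack on antibody-coated cells. Zombie Aqua reacts with plasma proteins, so staining in whole blood can be dimmer, but fresh blood should contain too few dead lymphocytes for that to create a clear group difference. Ammonium chloride can damage leukocytes with prolonged exposure, yet lymphocytes tolerate routine lysis, and I see no good reason for control NK cells to be preferentially lost. Any wash before adding beads would lower absolute counts somewhat, but should do so similarly in both groups.

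The animals themselves could respond differently to collection. Restraint mobilises NK cells, and symptomatic mice may be dehydrated, which concentrates their blood. However, both groups get the same brief morning bleed, and modest dehydration should produce only a modest shift. These could contribute to why the concentration is higher, but your conclusion does not claim increased production, a larger whole-body pool or a role in disease. Counting with beads also avoids mistaking a fall in other lymphocytes for a rise in NK cells.

Please go ahead as planned. If counts are clearly higher in both cohorts, I would be fairly confident that symptomatic transgenics have more circulating NK cells per microlitre, with little risk that staining or processing created the difference.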